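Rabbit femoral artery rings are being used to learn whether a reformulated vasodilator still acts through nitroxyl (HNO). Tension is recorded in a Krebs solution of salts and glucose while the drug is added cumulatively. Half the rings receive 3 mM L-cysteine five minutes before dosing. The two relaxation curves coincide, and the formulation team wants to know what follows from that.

Curves separate only if HNO contributes and cysteine successfully intercepts it. Overlap therefore means either condition could have failed. Interception can fail in healthy rat mesenteric arteries without a chelator, despite recently added 3 mM cysteine, and EDTA rescues it. Rabbit tissue may differ, so interception must be demonstrated.

Hence, repeat in about 26 µM EDTA, running the known HNO donor Angeli's salt identically in every group, because diseased vessels cannot vouch for healthy ones. Only once that control is inhibited does overlap argue against extracellular HNO. Reduced potency or a reduced maximum supports HNO, short of proof.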